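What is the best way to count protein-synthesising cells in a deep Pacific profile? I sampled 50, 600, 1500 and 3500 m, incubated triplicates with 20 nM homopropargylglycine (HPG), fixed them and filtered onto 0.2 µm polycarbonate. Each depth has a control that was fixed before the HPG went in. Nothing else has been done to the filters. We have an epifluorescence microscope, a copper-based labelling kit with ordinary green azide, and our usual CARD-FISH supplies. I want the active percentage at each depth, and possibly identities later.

Replace the kit's dye with picolyl azide, and keep agarose away until the click reaction is finished. Deep cells carry so little HPG that ordinary azide misses around half of them, and extra copper or dye will not fix that. Embedding first approximately doubles the background. Either choice makes active cells look dormant.

Here is the procedure.

1. Cut wedges from the plain filters, samples and controls alike. Fixed cells seem to click well without enzyme treatment.
2. Put each in 300 µl of freshly made copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide. Leave it in the dark for 30 minutes at room temperature.
3. Give it three washes in about 20 ml of ultrapure water, followed by 10 minutes of drying at 37 °C.
4. If you want identities, this is the moment to embed in 0.1% low-melting agarose, permeabilise and hybridise.
5. Place the wedge cell-side down on a slide thinly coated with 3% gelatine, allow it to dry and peel it off. Glass gives about a third of the membrane's background. Gelatine should carry over most cells, whereas freeze transfer can lose half or more. Compare with your starting counts and examine the peeled filter, since fragments can pad the totals.
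6. Counterstain with DAPI and image 800 or more cells per replicate. Try about two seconds, check for saturation, then keep the exposure constant.
7. Set the cutoff so that less than 2% of killed cells pass. Your active percentage is 100 × cells with both signals / DAPI cells. For individual activity, use mean grey value × signal area / incubation hours.

Very roughly, expect half the cells to be positive near the surface and a fifth at depth, depending on site and season. If you see far fewer, examine background and reagents before concluding that they are inactive. Treat 3500 m as a minimum, because even picolyl azide tends to undercount below 2000 m.

Support for these figures is modest, and the combination with CARD-FISH is unvalidated, so test cell and signal retention on a spare wedge.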